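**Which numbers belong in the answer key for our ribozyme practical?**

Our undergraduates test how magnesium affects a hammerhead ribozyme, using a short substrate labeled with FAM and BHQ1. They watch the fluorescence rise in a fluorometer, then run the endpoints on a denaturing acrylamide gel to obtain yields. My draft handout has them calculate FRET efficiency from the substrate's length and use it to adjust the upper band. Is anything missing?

That adjustment could make a good ribozyme look poor. It treats the quencher as fully functional, whereas BHQ1 can emerge from a denaturing run with most of its quenching gone, probably because it has been chemically modified. Uncleaved substrate can then exceed half the brightness of the same amount of product. Students applying a sevenfold adjustment would report about one fifth cleaved when the truth was one half. Substituting the fluorometer's fold increase would not rescue them.

Give each group two reference tubes at the same concentration, one without ribozyme and one cleaved completely. Have them load equal volumes, confirm that the second has no upper band, and photograph the gel unstained. Using intensities above background, they should calculate:

f = cleaved reference/uncleaved reference

Yield = lower band/(lower band + f × upper band)

Leaving f out altogether will usually overstate the yield modestly, since some quenching survives.

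Try this yourself before writing the key, as there is little evidence on how much f varies between substrates and gel protocols. Keep the FRET exercise for the fluorometer portion.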